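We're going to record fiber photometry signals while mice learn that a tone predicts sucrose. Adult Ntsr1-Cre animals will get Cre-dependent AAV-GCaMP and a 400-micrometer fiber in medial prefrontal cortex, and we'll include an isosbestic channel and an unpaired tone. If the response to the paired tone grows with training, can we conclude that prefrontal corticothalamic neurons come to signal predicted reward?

Your recording sums anonymous cells, and their name is supplied by a driver characterized somewhere else. The link between a driver and a cell type can break from one region to another, and nothing in a bulk signal warns you when it has.

A growing response would show a learning-related change in whichever neurons express GCaMP. Calling them corticothalamic assumes that Ntsr1-Cre acts as it does in motor cortex. You could end up awarding the thalamic pathway a signal that belongs to cells projecting to nucleus accumbens.

The few prefrontal descriptions conflict. One pattern, from GN220, is a sparse layer 5a population that densely innervates accumbens, without layer 6 labeling. The other, from a line listed as GN209, is mainly layer 6 corticothalamic, with scattered layer 5 cells. Founder line hasn't been tested as the cause.

So find out which line you hold, and examine the recorded brains. Immunostain GCaMP with a GFP antibody, and locate the cells beneath the fiber against calbindin, Ctip2 and FoxP2 counterstains. Image both accumbens and mediodorsal thalamus. Use the word corticothalamic only if layer 6 cells and thalamic axons dominate, ideally backed by retrograde tracing.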